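Algae stored in darkness can give a healthy fluorescence ratio while carrying out no measurable photosynthetic electron transport. The ratio describes the potential efficiency of whatever machinery still fluoresces, and never asks it to work under sustained light.

Drug-arrested Leishmania parasites can likewise exclude a death stain, yet mostly fail to regrow. Exclusion takes only an intact membrane, whereas division takes much more. In both cases, counting the samples that pass an easy test inflates the number that can perform.

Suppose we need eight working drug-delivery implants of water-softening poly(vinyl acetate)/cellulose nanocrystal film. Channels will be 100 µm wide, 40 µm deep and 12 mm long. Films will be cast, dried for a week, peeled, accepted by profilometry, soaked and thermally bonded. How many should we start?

The profile corresponds to the fluorescence ratio or the stain, and delivery in an animal to photosynthesis or regrowth. A batch sized on good profiles will be too small, because cast channels copy the mold well but retain just 25–50% of their depth once soaked and bonded.

Here the process itself can be improved, and should be before anything is counted. Press each dry film on its mold at 90 °C for one hour before demolding, and press the covers too. Narrow the channels to about 50 µm, since at 100 µm even pressed ones collapse after implantation.

Then budget on flow tests, accepting a submerged device only if air emerges solely at its outlets. Provisionally expect about half to pass. Starting 22 then gives better than a 90% chance of eight, with extras needed for sectioning after bonding.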